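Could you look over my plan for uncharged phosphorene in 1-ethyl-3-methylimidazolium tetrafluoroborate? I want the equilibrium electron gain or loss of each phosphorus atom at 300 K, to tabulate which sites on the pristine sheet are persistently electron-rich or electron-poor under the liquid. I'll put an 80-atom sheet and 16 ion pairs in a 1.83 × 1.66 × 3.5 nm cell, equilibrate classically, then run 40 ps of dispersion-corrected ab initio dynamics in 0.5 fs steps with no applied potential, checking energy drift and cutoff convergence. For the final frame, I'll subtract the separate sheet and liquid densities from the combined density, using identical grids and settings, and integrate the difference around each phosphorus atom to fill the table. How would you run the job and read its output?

Density subtraction on a single geometry suits an adsorbate resting at a fixed site on a solid, where one structure represents the equilibrium state. An ionic liquid at 300 K has no such structure. Each phosphorus atom responds to whichever ions are nearby and to the local ripple, so the final frame will show electron-rich patches near cations and electron-poor patches near anions, which move as the liquid rearranges.

That would be tolerable if the fluctuations were small beside permanent differences between sites. However, all atoms in pristine phosphorene are equivalent by symmetry, and a laterally uniform liquid preserves this on average. Only the upper and lower sublayers can differ, if their wetting differs. The snapshot's variation within a sublayer is therefore essentially all transient, however well the cutoff is converged. Averaging over 40 ps would not fully remove it, since these ions exchange positions over roughly hundreds of picoseconds or longer.

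Unequal wetting is plausible here. Sixteen ion pairs occupy roughly 4 cubic nanometres, making a film about 1.4 nm thick in a gap of about 3 nm. The cell therefore models a thin film with vacuum.

The planned table would mislabel momentary polarization as persistent site character. Instead, fill the gap to liquid density if immersion is intended, start short ab initio runs from many classical configurations separated by nanoseconds, and repeat the subtraction on frames from each, keeping fragment geometries frozen. Report the mean change per sublayer, its fluctuation distribution and the plane-averaged density difference. Atoms within each sublayer should converge to one common, probably small value, with no persistently rich or poor sites among them.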